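Does a fully repressed promoter fall silent? In engineered bacteria, T7 promoters keep expressing however much repressor is supplied, and this floor rises with promoter strength and polymerase level. An off state can thus have real output, and a background measured in one condition may not hold in another.

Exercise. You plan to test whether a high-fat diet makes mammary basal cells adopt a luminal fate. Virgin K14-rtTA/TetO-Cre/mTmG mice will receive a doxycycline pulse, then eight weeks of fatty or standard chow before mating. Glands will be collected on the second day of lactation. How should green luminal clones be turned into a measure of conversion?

Solution. The design asks a switch to stay off while conditions change around it, and any output during that time will be added to the result. Cre without doxycycline stands in for the repressed promoter, and pregnancy for the change that lifts its floor. Raw counts would overstate conversion. Unlike the bacterial floor, this one has no predictive formula and must be measured directly.

This driver can mark luminal cells during pregnancy without induction, despite purely basal labeling in virgins, so small clones are probably leak. Whether diet alters that leak is unknown. Include never-induced mice with all transgenes on each diet, matched for parity and collection day. Within each diet, subtract their mean clones per epithelial area from the induced mean, with mice as replicates. Compare those excesses between diets, and treat only an excess as possible conversion.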